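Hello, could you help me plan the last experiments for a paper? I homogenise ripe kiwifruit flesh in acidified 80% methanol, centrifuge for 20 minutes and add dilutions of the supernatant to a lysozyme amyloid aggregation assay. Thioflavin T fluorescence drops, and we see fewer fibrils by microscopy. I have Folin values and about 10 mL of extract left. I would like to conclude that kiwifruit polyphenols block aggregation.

Your supernatant contains whatever stayed dissolved once the fruit's water diluted the methanol, and that can include sturdy proteins. Apple flesh treated this way retains substantial thaumatin-like protein, whose fraction inhibits amyloid aggregation as well as monoamine oxidase A. Whether kiwifruit does likewise needs checking, and neither of your readouts identifies the inhibitor.

Start with a reducing 15% SDS gel, loading the equivalent of 20–35 mg of flesh. Apple gives a strong Coomassie band at about 33 kDa, but follow up any band.

If one appears, put 1 mL through a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl. Save the early protein peak and keep collecting long after one column volume, because polyphenols lag. Finish by injecting 1 mL of 1 M NaOH, neutralising that pool straight away.

Repeat the gel and Folin measurements on the pools. Then comes the decisive experiment: compare crude extract, protein and band-free polyphenol pools, each against its own buffer. Base your claim on what the band-free pools do.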